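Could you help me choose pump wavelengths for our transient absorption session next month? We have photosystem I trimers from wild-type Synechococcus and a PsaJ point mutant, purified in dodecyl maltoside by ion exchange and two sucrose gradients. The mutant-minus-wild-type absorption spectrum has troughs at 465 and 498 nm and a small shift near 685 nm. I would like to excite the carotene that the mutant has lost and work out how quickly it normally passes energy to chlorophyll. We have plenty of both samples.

Photosystem I can come through ion exchange and two gradients with loose carotenoid still attached, and the amount can differ between strains. A surplus in your wild type would produce those troughs even if the mutant had every carotene in place. One extra carotene per monomer adds roughly 2% of the red maximum. Establish that your target exists before spending laser time on it.

1. Measure an aliquot of each current sample against a matched blank, with absorbance near 0.8 at 680 nm.
2. Dilute the rest twofold in 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside.
3. Spin both in parallel through fresh 10–30% sucrose gradients in that buffer, at 240,000 × g for 12 hours in a swinging-bucket rotor. Stronger detergent could remove integral pigments, so keep it mild.
4. Recover both trimer bands and measure as before.
5. Scale all four baseline-corrected spectra as S(λ) = N × A(λ)/Q, where Q is the area over 550–750 nm and N is chlorophylls per monomer. Use equal N for a pure shift.
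6. Overlay the mutant-minus-wild-type curves from before and after the spin.

That overlay decides your experiment. If the troughs vanish and the 685 nm feature holds, they were loose pigment, and you should plan around the chlorophyll shift. If they merely shrink, repeat the gradient to see whether they level off, since there is too little evidence to say three always suffice. If the red feature changes too, investigate damage or free chlorophyll.

Choose a pump near 498 nm only if the troughs persist, exceed the variation between wild-type preparations, and are supported by pigment analysis of the repurified trimers or by a structure. HPLC of today's samples would count loose and integral carotene together. Report both stages, particularly if you suspect a weakly bound carotene, because repurification could erase that real effect.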